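Does a missing signal mean a missing structure? Muscle contains collagen, yet after embedding in Technovit 9100 resin it can give no collagen X-ray peaks, while its filament peaks survive. Why is unknown. What we detect in a processed specimen depends both on what was there and on how each part responds to processing.

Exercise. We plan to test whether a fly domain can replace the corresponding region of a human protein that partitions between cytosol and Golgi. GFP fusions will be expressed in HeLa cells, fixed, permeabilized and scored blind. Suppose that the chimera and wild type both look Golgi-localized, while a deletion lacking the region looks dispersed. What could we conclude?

Solution. These images also compare signals that may survive preparation unequally. Fixative and detergent stand where the resin stood, and faint cytosol, like absent collagen peaks, need not reflect the living state. The resemblance is one of logic, with no shared mechanism established.

The chimera could target poorly yet look normal, probably because its soluble molecules were extracted. The dispersed deletion does not rule this out, and might itself have lost real targeting during processing. We can say only that the chimera is detectable at the Golgi after fixation.

Results differ between laboratories, so compare each construct live and processed. At matched, near-endogenous expression, image 20–30 living cells each with an independent Golgi marker. Subtract background and divide Golgi fluorescence by whole-cell fluorescence. Compare those shares with wild type's before calling the region either required or replaceable.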